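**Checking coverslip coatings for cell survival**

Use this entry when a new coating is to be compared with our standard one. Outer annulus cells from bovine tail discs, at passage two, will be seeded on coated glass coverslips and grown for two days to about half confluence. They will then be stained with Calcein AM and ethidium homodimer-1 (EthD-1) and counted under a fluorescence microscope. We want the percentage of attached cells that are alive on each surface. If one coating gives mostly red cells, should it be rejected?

These cells grow as a single layer on glass, so every one of them is bathed directly in the stain.

That matters because the same cells behave differently inside pieces of bovine outer annulus. There, direct staining misses most living cells while EthD-1 still marks damaged ones, and healthy tissue reads almost entirely dead unless it first spends an hour in Collagenase P. Dense matrix may hold Calcein AM back, or cells at the tissue surface may use it up. A half-confluent coverslip has neither dense matrix to cross nor cells buried beneath other cells, so ordinary staining is right.

1. Prepare Calcein AM and EthD-1 in PBS at the kit's concentrations for adherent cells. Make the solution just before use, because Calcein AM hydrolyses in water.
2. Remove the growth medium and rinse gently with warm PBS. Serum esterases raise the background, while rough rinsing dislodges cells that belong in the count.
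3. Cover the cells with stain and leave them for about 30 minutes in the dark. This gives living cells time to convert the dye to green calcein, while EthD-1 enters those with damaged membranes.
4. Image promptly, keeping the coverslips wet, since drying kills cells. Use the same exposures for both coatings so that they are scored alike.
5. Count several fields spread across each coverslip, because seeding is seldom even.
6. Calculate percent viability as 100 × green/(green + red). Report one value per coverslip, since fields on the same glass are not independent replicates.
7. Compare the coatings on those values as they stand. Mostly red cells here mean mostly dead cells, so reject a new coating that gives that result while the standard one stays green.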